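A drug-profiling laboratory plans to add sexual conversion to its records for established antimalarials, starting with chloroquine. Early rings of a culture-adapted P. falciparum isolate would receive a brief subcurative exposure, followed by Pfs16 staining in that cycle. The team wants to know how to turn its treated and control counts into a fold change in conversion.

A stained fraction equals positives per red cell divided by parasites per red cell. Taking treated-to-control ratios gives

fold change in fraction = fold change in positives / fold change in parasites.

Equating this with conversion assumes that staining tracks sexual development equally in both arms. In NF54-10.3-Tom early rings pulsed with dihydroartemisinin, same-cycle staining rises while reporter and Giemsa counts remain roughly steady. That warrants a check with chloroquine and this isolate.

For an independent estimate, wash out the drug, measure parasitaemia P on day 1 before rupture, and maintain 50 mM N-acetylglucosamine thereafter. With multiplication blocked, day-4 Giemsa gametocytaemia G derives from P. Assuming converts survive to be counted, percentage conversion is 100 × G / P.

In replicate cultures, compare staining ratios per parasite and per red cell with Giemsa ratios on days 4 and 6. Agreement supports staining, a rise solely per parasite suggests the denominator, and an excess solely on day 6 suggests trying later smears.

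Until staining passes that check, record the fold change in G / P, alongside G.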